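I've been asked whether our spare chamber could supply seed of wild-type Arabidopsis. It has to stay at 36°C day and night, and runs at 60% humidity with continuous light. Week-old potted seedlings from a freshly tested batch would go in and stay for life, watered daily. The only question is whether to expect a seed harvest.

Poor starting seed would be the usual worry, but these will already have germinated.

What catches my eye is prolonged heat in ordinary air. Warming increases evaporation, so thirst can masquerade as heat damage. That is probably why potted Arabidopsis needs at least 80% humidity above about 32°C, and why stalling at 60% can't establish its growth limit.

These plants may well stall too. To mislead me, though, dry air would have to remove something that humid air allows, and I'm asked only about seed. At 36°C, even humid plants that keep making leaves are sterile. The answer is the same either way, so I needn't arrange a humidity trial. I'll report that no harvest is expected, and book the seed plants into our usual 22°C room.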